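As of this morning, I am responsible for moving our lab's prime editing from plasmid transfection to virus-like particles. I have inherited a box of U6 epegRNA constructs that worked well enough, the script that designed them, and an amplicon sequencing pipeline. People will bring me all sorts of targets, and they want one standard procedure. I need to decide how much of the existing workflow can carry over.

What really changes is supply. Transfected cells keep making guide and editor, whereas particles hand over a little of each, once. An epegRNA already holds Cas9 less tightly than a plain guide, so I can't afford anything that loosens its grip.

That makes the script my first stop. If it tacks a G onto spacers lacking one, I get 21-mers with an overhang that probably loads less well. Success with plasmids would not have warned us, yet with particles some targets could give three to five times less editing.

My default will be the 20 bases next to the PAM, whatever the first letter. For those starting with A, C or T, I'll also request G plus positions 2–20. Then I'll read through the promoter junction to be sure the backbone hasn't put the extra base back.

I shouldn't promise a gain everywhere, since the evidence is narrow and starting bases may differ in transcription. For our first targets, I'll make both short versions beside the inherited one and run replicate dilution series with particle numbers matched. Clean edited reads over total aligned reads on day three, taken below the plateau, will decide.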